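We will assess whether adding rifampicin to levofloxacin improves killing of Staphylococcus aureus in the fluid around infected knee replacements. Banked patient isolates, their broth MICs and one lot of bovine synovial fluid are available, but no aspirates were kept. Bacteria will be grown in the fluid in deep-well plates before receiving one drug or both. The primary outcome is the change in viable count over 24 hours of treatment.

Aggregates keep growing in synovial fluid, so each kill measurement describes the size present when the drug went in. Patients can have microscopic aggregates or visible clumps, and one arbitrary preincubation could miss a benefit confined to either.

We therefore specify two strata, both started at 10^5 CFU/ml, 37°C and 200 rpm. The microscopic stratum will be treated when most cells occupy 5–30 µm aggregates and no clumps can be seen, provisionally at 6 hours. The visible stratum will be treated on clumping, provisionally at 9 hours.

The size range rests on sparse clinical evidence, and published timings conflict. A SYTO 9 confocal time course in our plates will accordingly fix the schedule for each isolate. Microscopic cultures that clump early will be restarted with a shorter incubation. Inclusion will depend on size, regardless of killing.

Parallel wells will supply baseline counts, and all samples will be dispersed before plating. The extra log reduction from rifampicin will be estimated within each stratum, and an overall benefit claimed only if both show it. Conclusions will exclude implant-attached biofilm.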